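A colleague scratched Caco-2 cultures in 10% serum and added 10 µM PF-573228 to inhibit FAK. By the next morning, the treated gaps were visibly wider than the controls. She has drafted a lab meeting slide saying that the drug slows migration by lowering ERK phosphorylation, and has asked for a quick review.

Most people would read ERK's response off the pathway diagram, as she did. Yet in Caco-2 cells this drug can lift phospho-ERK above baseline within an hour and hold it there at 24 hours, while FAK phosphorylation and migration fall. Other systems show a decrease or no change, so she must check her own cultures. She should blot both kinases at one and 24 hours, divide each phospho/total ratio by its time-matched vehicle ratio, and use two-sided tests, judging inhibition by FAK-pY397. For now, her slide can claim only slower closure.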